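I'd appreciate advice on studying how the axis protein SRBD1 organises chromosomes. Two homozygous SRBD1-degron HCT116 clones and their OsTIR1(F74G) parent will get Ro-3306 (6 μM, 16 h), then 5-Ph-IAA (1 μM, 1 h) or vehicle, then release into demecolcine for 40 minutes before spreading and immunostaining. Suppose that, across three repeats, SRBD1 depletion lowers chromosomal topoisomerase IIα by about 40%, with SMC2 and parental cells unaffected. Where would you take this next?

If you concluded that SRBD1 recruits topoisomerase IIα and were later proved wrong, I would look back at the degradation step. OsTIR1 might ubiquitinate neighbouring topoisomerase along with tagged SRBD1. Your parental cells would look normal because they lack the degron, both clones would agree, and SMC2 could be spared.

However, that would require destroying about 40% of the chromosomal pool of an abundant, rapidly exchanging protein within 100 minutes, or depleting the total pool enough to have that effect. Collateral degradation mainly affects tight complex partners, and sharing an axis does not imply such contact. The opportunity also shrinks as SRBD1 disappears. I think it unlikely, and a whole-cell blot alongside chromatin and soluble fractions would address it cheaply.

Your controls could also miss delayed mitotic entry, which would leave depleted chromosomes less mature at harvest. A large delay should alter their morphology and probably SMC2 staining, so unchanged SMC2 makes this a weak explanation.

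I would take the result as evidence that SRBD1 promotes topoisomerase IIα loading or retention, and pursue that. Run the fractionation, expecting unchanged total protein with less on chromatin, and rescue with untagged SRBD1, then domain mutants. Next, degrade SRBD1 in cells already arrested in mitosis to separate establishment from maintenance, and use photobleaching recovery of tagged topoisomerase to measure residence time. Finally, release without demecolcine and score chromatin bridges and PICH-positive ultrafine bridges, testing whether extra topoisomerase IIα suppresses them. That will show whether the 40% loss matters for segregation.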